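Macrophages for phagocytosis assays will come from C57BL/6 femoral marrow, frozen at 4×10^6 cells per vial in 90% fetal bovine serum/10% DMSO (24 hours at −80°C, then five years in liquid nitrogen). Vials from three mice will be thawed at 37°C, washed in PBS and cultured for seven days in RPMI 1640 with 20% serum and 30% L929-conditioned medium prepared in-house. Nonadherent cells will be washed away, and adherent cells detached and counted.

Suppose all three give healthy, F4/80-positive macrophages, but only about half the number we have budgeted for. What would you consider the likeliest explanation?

Five years of storage might look suspicious, but degradative chemistry effectively stops in liquid nitrogen. Age would matter only if the vials had warmed, and nothing suggests that. Losses occur mainly during freezing and thawing, however short the interval.

A similar shortfall from all three mice points to something shared. Yield depends on how many progenitors survive and how strongly M-CSF expands them, and homemade L929 medium varies in potency. Healthy F4/80-positive cells show that differentiation worked.

The likeliest explanation is a budget that overestimated yield after ordinary freeze-thaw and handling losses, with a weak L929 batch next in line. Use the macrophages, and thaw about twice as many vials.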